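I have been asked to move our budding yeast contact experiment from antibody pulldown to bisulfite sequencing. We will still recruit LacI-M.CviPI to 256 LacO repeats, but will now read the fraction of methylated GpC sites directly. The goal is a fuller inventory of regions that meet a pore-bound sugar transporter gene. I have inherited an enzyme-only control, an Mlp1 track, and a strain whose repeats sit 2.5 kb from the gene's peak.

What limits this inventory? Bisulfite changes how I read the marks, but the living cell determines which DNA gets marked. My inherited array sits almost on the pore attachment, where it probably has little freedom to wander. I should expect several times fewer distant partners than a better position would give, whatever the readout.

So strain construction comes before libraries. I will find a site about 8 kb out, scan both sides for any nearer Mlp1 peak, and put the same array there. Then I will grow the old strain, new strain and control together, with two hours of weak induction, titrated for the best local signal over background.

That titration only tells me the enzyme is targeted. Both arrays could pass it while differing greatly in reach. I will therefore pool GpC calls within each nucleosome-depleted region and compare gains beyond 30 kb or on other chromosomes, labeling each total with its anchor distance.

The pulldown cutoffs will need revalidating for methylation fractions. Also, 8 kb is no proven optimum, so I will reserve a second site as a check on local context.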